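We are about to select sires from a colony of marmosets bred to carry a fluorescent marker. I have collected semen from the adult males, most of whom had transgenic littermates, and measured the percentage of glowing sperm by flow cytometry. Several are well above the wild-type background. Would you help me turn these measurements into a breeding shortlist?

Build your shortlist from DNA. Marmoset littermates share blood stem cells, and a non-carrier can have substantially fluorescent sperm despite careful gating. How often is unknown, so check every candidate.

Culture skin fibroblasts, freeze and thaw them, then reculture for at least five days to deplete blood-derived cells. Run controlled transgene PCRs on those cells and on sperm. Shortlist males positive in both, expect no transmission from those negative in both, and retest unclear cases with purified sperm. Leave the fluorescence percentages out of both ranking and transmission estimates.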